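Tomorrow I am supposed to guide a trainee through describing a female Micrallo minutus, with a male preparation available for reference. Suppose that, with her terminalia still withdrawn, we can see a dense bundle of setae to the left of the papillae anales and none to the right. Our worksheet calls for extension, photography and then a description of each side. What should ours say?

That one-sided bundle suggests a filled pouch, and in this species a packed pouch loses most of its loose setae on extension. The pouches themselves are symmetrical. We will photograph her as she is, again after handling in fluid, and again after extending slowly, counting fallen setae. If the bundle stays put, the extended image will serve. If handling alone loosens it, we will rely on the first image. If only extension does, either earlier image will do. Whatever escapes, we will save by side and compare with both sexes' setae.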